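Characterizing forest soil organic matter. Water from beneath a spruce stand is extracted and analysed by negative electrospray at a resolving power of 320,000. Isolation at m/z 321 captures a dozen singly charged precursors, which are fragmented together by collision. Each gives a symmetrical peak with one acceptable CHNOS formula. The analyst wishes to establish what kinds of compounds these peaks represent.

Formula testing precedes classification. Compositions within about 1 mDa merge here, so peaks, particularly CHOS peaks, may contain P, Cl or F ions as well as isomers. Subformula filtering discards the evidence.

Using recalibrated, unfiltered masses, calculate Δm = precursor m/z − product m/z for every pair. Match against same-polarity reference losses, including phosphorus and halogen losses, beginning at ±0.2 mDa. Recurrent contradictions exceeding decoy matches call for reassignment with those elements. How commonly such ions occur is unknown, so confirm each case through isotopologues or higher resolution.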